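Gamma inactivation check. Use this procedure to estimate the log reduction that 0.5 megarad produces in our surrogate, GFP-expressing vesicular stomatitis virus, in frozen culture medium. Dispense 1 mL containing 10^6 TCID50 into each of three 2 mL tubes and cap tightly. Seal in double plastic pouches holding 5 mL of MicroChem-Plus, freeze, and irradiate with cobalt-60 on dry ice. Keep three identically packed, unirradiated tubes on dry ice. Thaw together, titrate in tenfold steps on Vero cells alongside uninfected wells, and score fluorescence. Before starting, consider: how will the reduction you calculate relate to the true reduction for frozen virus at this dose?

Let's imagine that our log reduction turns out wrong, even though the unirradiated tubes kept their titre and the uninfected wells stayed dark. Those controls cover freezing, packaging, thawing and background fluorescence, so we need something that happens only to the irradiated packages.

The disinfectant is one candidate. Could irradiation get it, or a breakdown product, into the tubes and add chemical killing? Its active quaternary ammonium compounds are nonvolatile, and they sit frozen outside a capped tube. Radicals formed there are trapped or react locally, and 0.5 megarad, or 5 kGy, is well below the doses used to sterilise plasticware, so seal damage is unlikely. An ordinary leak could affect either group and would probably show as an erratic titre or toxicity in the least dilute wells. A consistent extra log of killing confined to the irradiated tubes is implausible.

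Could the pouch shield the virus instead? Five millilitres makes a layer a few millimetres thick, and cobalt-60 photons are attenuated by only about 6% per centimetre of water. On a reduction of a couple of logs, we would lose roughly a tenth of a log at most, less than the titration can resolve.

We might also worry about thawing in the irradiator, since mobile radicals in liquid would increase killing. But 5 kGy deposits only 5 joules per gram, enough to warm ice by roughly 3 °C with no cooling at all. While dry ice remains around the pouches, the virus stays frozen.

So we should expect the calculated reduction to match the true reduction for frozen virus in this medium, within titration error of roughly a few tenths of a log. We subtract the mean irradiated log titre from the mean control log titre. Starting at 10^6 TCID50 per mL gives us roughly four to five measurable logs, which should accommodate the partial inactivation expected at this dose.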